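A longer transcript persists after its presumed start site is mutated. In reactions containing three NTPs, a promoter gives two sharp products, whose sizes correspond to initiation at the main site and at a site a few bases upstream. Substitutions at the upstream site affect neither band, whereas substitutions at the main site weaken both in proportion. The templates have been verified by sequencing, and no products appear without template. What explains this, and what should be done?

Both transcripts most likely start at the main site, and the longer one has extra bases at its 3′ end. Assigning starts by size assumes that every polymerase stops at the first position requiring the omitted NTP. A trace of that nucleotide, or misincorporation, lets some continue to the next such position. This explains why both bands depend on the main site alone.

The main alternative is slippage during initiation, which adds bases at the 5′ end and is favored when the transcript begins with a run of identical bases.

- Check whether the distance between the first and second positions requiring the missing NTP matches the gap between the bands.
- Add the 3′-deoxy form of the missing NTP, starting around 50 to 100 µM. Readthrough should collapse into one band, a base longer than the main product, whereas a 5′ difference will persist.
- If it is readthrough, use fresh, highly purified NTPs, try 10 to 50 µM for about five minutes, and keep the initiating nucleotide higher if yield suffers. Retain the terminator unless the RNA must be extended later.
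- If both bands persist, map the 5′ ends by primer extension or 5′ RACE. For slippage, interrupt the initial run of bases.

Further upstream mutations are unlikely to help, and the longer band should not be reported as a second start on size alone.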